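Annealing is meant to fold DNA strands into separate, well-formed origami objects. Cooling over days seems prudent, but folding can finish within hours, after which continued warmth mainly adds clumps, probably because the finished objects stick together.

Chemists tag ketones in natural organic matter by converting them to amines. An intermediate reagent dose tags the most, while a large excess does little better than an underdose, for unknown reasons. In both crafts, what was intended as a safety margin lowers the quality of the result.

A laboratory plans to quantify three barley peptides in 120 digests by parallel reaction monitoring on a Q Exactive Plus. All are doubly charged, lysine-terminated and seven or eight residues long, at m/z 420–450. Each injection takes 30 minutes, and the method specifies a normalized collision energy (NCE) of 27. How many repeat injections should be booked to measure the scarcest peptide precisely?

The booking depends on a treatment whose strength has never been compared with anything lower, and such treatments may already be past their most productive level. If collision energy behaves like annealing time or reagent dose, fragment counts will be needlessly small and noisy. Each extra round of injections to compensate would cost 60 hours.

On this instrument, comparable arginine-terminated peptides usually give most signal at a direct collision energy of 10–12, roughly half the value converted from NCE 27, probably because harder collisions destroy their fragments. Whether lysine-terminated peptides do likewise is untested, so schedule a pilot first.

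Start at the minimum direct energy of 10, adding 2 per injection until signal clearly diminishes. Do not wait for a rise and fall, since the first point may be the highest. Choose each energy from a clean fragment in barley digest, then run it against NCE 27 in triplicate. Base the number of repeats on the scatter at whichever setting wins.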